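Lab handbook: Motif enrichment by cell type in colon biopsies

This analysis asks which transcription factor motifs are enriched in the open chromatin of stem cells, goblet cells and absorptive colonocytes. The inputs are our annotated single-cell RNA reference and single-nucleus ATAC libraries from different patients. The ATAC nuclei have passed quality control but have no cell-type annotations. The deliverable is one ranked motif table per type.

1. Assign identities carefully first, because mislabeled nuclei carry one type's motifs into another's table.
2. Integrate the assays with default, unsupervised GLUE, using peaks and peak–gene links. Supply counts, since binarizing both assays tends to hurt or do nothing.
3. Leave RNA labels out of the training loss. This is the key decision. An added cross-entropy classifier looks like free information, but it seldom improves transfer and tends to make GLUE less accurate even on shared types.
4. Fit a 30-nearest-neighbor classifier to the finished RNA embedding and predict the nuclei. Labels used at this stage cannot disturb the alignment.
5. Require ATAC evidence before changing step 3, because tidier RNA clusters do not demonstrate better transfer. Some methods do benefit, but showing it takes independently annotated nuclei, matched seeds and separate patients for tuning and testing. Mean per-type recall must rise by more than rerun variation. With our unannotated libraries, the default stands.
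6. Pool fragments by predicted type, call peaks and test motifs against GC-matched background, so that base composition does not drive the ranking.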